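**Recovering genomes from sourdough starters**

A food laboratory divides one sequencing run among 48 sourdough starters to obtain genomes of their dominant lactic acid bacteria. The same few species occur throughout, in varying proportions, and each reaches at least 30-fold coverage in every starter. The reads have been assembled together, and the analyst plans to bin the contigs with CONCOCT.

The plan is sound. Dividing a run many ways can harm coverage-based binning when individual samples fall to around 1–2×, where noise and pseudocounts distort log coverage. Such data call for fewer, deeper samples or a count model. At 30-fold and above, that distortion is negligible, and all 48 starters supply useful contrasts.

Map each starter separately, retain its coverage column, and run CONCOCT normally. Because laboratories report differing effects of depth, confirm the outcome by estimating each bin's completeness and contamination from single-copy genes.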